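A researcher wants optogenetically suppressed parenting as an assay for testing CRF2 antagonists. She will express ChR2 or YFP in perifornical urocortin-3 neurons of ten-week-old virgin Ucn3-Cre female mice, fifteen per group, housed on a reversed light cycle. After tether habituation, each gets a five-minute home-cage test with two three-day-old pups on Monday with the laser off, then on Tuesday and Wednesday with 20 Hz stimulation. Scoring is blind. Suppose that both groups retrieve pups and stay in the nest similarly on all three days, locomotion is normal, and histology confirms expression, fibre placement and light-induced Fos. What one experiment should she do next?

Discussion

The assay needs a reproducible loss of parenting for an antagonist to reverse, so the task is to identify the likeliest reason none appeared. Failed stimulation is the first candidate, but expression, placement and light-induced Fos together show that the neurons were driven. Fos does not prove that urocortin-3 was released, although 20 Hz is a reasonable frequency for recruiting peptide secretion, and nothing here points to a better one.

The testing conditions come next. Normal locomotion and competent retrieval argue against interference from the tether, and the reversed cycle permits testing during the active phase. Five minutes is short, but both groups retrieved and nested within it, leaving plenty of behaviour to suppress. Fifteen mice per group could miss a subtle change, yet an effect that small would make a poor basis for pharmacology.

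That leaves what each mouse brought into the stimulated sessions. On Monday she smelled, retrieved and huddled with pups while the laser was off. Virgin females learn maternal care through exactly this contact, and the change can persist. By Tuesday she was still a virgin but no longer pup-naive, and a pathway that biases a first encounter towards avoidance may be unable to overturn care already practised. The YFP group cannot reveal this, because it had the same history. Five minutes is a small dose of experience, so this is a risk rather than an established cause, but the design never tested stimulation without it.

She should therefore run a fresh, pup-naive ChR2 and YFP cohort with stimulation on from the very first pup encounter, keeping the light parameters and blind scoring unchanged and comparing retrieval and nest time between groups. Habituation should involve no pups or pup-scented bedding. I am moderately confident that this is her best chance of obtaining suppression. If it appears, antagonists should be tested between animals at first exposure, and if it does not, this protocol is unsuitable for the assay.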